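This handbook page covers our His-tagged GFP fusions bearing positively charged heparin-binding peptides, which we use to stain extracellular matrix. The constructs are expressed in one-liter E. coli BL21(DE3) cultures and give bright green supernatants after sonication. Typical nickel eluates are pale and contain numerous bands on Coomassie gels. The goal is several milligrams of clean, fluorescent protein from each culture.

1. Lyse in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Keep an untreated portion for comparison, because evidence for this procedure is limited.
2. **Bring the unspun lysate to 0.2% sarkosyl and mix gently for 15–18 hours at room temperature.** Loaded immediately, cationic fusions often pass through nickel despite being soluble, perhaps because their tags are hidden. Treatment can markedly improve binding and purity.
3. Remove debris at 15,000 × g for 45 minutes at 4°C, then use 0.45 µm and 0.22 µm filters to protect the column.
4. Load, and wash away unbound protein with Tris and salt buffer. Run a linear gradient to 500 mM imidazole and 0.2% sarkosyl in that buffer.
5. Dialyze against 166 mM sodium bicarbonate pH 8.0, since lingering detergent slightly changes conformation.
6. Compare both portions' flow-through and wash by Western blot to reveal losses. Report yield as eluted protein times fractional purity.
7. Confirm quality by light scattering and fluorescence per mole. If clipping appears, trial shorter or colder treatment, which remains unvalidated.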